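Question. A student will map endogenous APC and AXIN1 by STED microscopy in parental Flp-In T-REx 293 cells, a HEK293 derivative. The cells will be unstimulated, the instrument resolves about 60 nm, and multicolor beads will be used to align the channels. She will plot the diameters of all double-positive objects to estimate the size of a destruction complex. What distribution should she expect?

Model answer. Optical blur is the obvious threat to a size measurement, but at 60 nm resolution it will matter only for the smallest objects. The cells' ancestry matters more. A derivative inherits the genes that transformed its parent, and their products may build structures out of ordinary host proteins. Sharper optics simply measure such structures more accurately.

In parental HEK293, adenoviral E1B-55k can enclose endogenous AXIN1, APC, DVL2 and tankyrase in what is typically one perinuclear aggregate per cell. This derivative probably behaves similarly. She may therefore find a group of objects at 1–4 µm alongside any small foci, and pooling them would overstate the size of a complex.

That remains a suspicion, since reports on engineered derivatives range from distinct bodies to mostly diffuse signal. She should settle it by staining E1B-55k, rather than discarding whatever is large or near the nucleus. STED may resolve it as a shell about 220 nm thick that barely overlaps its contents, so she must fill the three-dimensional mask before classifying objects. She should plot E1B-associated objects separately, test whether two independent siRNAs against E1B-55k disperse them, and confirm her size estimate in an unrelated, E1B-free line.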